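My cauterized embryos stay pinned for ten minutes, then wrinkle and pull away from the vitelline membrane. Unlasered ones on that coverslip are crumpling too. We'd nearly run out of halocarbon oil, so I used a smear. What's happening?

They're almost certainly drying out. A smear of oil won't stop water loss, so the embryos shrink and pull off their anchors, which also explains the unlasered ones crumpling.

- Start with fresh embryos, as the crumpled ones won't give trustworthy mechanics. Cover them completely with halocarbon oil straight after any drying step.
- If oil is short, group a few embryos under one proper drop inside a small well of tape, or borrow some from a lab that does fly injections.
- With no oil, submerge glued embryos in PBS, checking that the glue holds and retesting your laser dose.

Watch a few unlasered embryos for 30 minutes first. If they still wrinkle when fully covered, shorten or skip the drying step.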